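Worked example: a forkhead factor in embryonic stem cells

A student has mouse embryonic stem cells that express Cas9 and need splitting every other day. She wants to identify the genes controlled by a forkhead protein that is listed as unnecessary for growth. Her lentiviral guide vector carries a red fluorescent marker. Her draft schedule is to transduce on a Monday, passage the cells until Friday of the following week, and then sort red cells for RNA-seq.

The most valuable change is to sort on the first Friday, which is day 4. Were the factor essential, she would choose Wednesday. By her planned day 11 there may be little to find, since even a strong response at days 3–5 can be gone around day 7.

Red fluorescence shows only that a cell carries the vector. Many red cells may still make functional protein, and these can outgrow the knockouts even when a screen has found no growth defect. The measured fold change is approximately 1 − f + fr, where f is the share of null cells and r is the change within them. A transcript that falls to a quarter reads as 0.70 of control when f is 0.4, and about 0.93 when f is 0.1. Surviving knockouts may also adapt.

Not every laboratory sees such fading, and its cause is unsettled, so anyone following this example should begin with a pilot. Collect targeted and control cells on days 2, 3, 4, 5 and 7. Allow about a day for guide expression and further time for protein decay, which takes longer for a stable protein. On each day, assay frameshifts or protein loss, and normalise the red fraction to a transduced culture without Cas9. Adopt the earliest day that gives a repeatable signature before dropout.

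For the main experiment, use three guides separately, with eight replicates of a few hundred sorted cells. Include a non-targeting control and one that cuts a safe locus. Because effects are diluted, set lenient cutoffs of FDR below 0.1 and absolute log2 fold change above 0.2. Then check that fold changes agree across guides, neighbouring days and a fresh transduction. Some targets may still be indirect.

A day 11 sample can still describe the adapted state, but a blank result there cannot show that the factor regulates little until days 3–5 have been tested. If the signal and the frameshifts dwindle together, she should suspect selection. If the signal goes while the protein stays absent, she should suspect compensation.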